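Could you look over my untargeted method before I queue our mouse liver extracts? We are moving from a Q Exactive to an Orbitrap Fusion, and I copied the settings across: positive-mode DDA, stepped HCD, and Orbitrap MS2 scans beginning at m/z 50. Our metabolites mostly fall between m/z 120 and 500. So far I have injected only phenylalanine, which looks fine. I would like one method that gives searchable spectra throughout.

Change the fixed first mass to m/z 85. On a Fusion, fragments beyond roughly five times the first mass can be poorly detected, so your copied setting risks degrading spectra for precursors above 250. Phenylalanine is too light to reveal this. Starting at 85 extends the useful range to about 425. If you need fragments below 85, add an injection starting at 50 for precursors under 250.

Experience varies between labs, so first run light, middle and heavy standards at 50, 70, 85 and 100, with collision energy and ion filling unchanged. Keep the lowest start that preserves your heavy ions' absolute intensities.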